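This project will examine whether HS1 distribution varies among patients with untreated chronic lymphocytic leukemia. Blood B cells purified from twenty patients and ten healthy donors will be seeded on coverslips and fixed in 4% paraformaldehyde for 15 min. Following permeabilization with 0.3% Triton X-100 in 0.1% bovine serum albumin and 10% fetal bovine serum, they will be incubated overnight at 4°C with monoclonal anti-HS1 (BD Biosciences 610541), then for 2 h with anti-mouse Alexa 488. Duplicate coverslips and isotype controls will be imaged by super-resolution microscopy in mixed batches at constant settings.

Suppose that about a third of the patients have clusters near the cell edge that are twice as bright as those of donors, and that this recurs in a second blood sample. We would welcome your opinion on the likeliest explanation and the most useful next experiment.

Let's start with what we have: six or seven patients with brighter peripheral clusters, seen again in fresh blood. With mixed batches and constant settings, that points to a stable property of their cells. HS1 is a Lyn substrate that regulates branched actin, and CLL patients differ in B-cell receptor signalling, so we have a natural route to different amounts at the cortex.

Could we be seeing another protein? Cortactin is related to HS1, occupies cortical actin and can be elevated in CLL, and an isotype control would not expose cross-reaction. But to double the brightness, it would have to contribute as much signal as all the HS1 in a donor cluster. We would need this monoclonal's single epitope to be well conserved, plus cortactin levels rivalling those of an abundant blood-cell protein. Family resemblance alone makes that possible but unlikely.

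We should also ask whether these cells simply contain more HS1. Twice the total protein could give twice the cluster brightness without any redistribution, and expression differences of that size are plausible. We can check this in the existing images by dividing peripheral signal by whole-cell signal. Either outcome would be a real HS1 difference, but only a higher fraction shows recruitment.

Our likeliest explanation is genuine accumulation of HS1 on cortical actin in a patient subset, probably reflecting greater B-cell receptor and Lyn activity. Next, we would treat cells from bright-cluster patients, other patients and donors with vehicle or roughly 100 nM dasatinib for 30–60 min, then measure the peripheral HS1 fraction alongside F-actin. In parallel, we would blot for total and phospho-Y397 HS1, which also lets us look for an unexpected cortactin band. If phosphorylation and edge brightness fall while total HS1 holds steady, we have support for kinase-driven recruitment, although dasatinib does not single out Lyn. If brightness persists and tracks total HS1, higher expression is the better explanation.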